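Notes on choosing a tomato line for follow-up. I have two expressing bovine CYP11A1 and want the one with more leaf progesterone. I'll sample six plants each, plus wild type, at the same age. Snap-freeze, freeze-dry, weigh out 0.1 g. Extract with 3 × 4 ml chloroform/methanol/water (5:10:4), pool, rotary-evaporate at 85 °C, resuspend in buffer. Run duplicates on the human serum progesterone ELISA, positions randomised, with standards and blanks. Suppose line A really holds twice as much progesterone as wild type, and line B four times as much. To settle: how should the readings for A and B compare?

Line B holds twice as much progesterone as line A, so the question is whether extraction and assay preserve that difference. The solvent mixture extracts progesterone well, and the steroid is stable and involatile enough to survive brief evaporation at 85 °C.

One possible loss comes at resuspension. Progesterone is hydrophobic, and some will stay in the green lipid residue instead of entering the buffer. This could lower the absolute values considerably. However, equal masses of comparable tomato leaves should leave similar residues and lose similar fractions. To erase the difference, recovery from B would have to be consistently half that from A, and nothing here suggests that.

Other leaf steroids could also bind the antibody, and a crude extract may give a background that serum standards do not. A shared background compresses ratios but preserves their order. For illustration, a background equal to the true wild-type signal would turn 1:2:4 into 2:3:5, leaving B about 1.7 times A. Reversing the order would require a large excess of cross-reacting material specifically in A. The obvious transgene-related candidate, pregnenolone, usually cross-reacts weakly and is likely to rise along with progesterone.

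B should therefore give a higher calculated concentration than A, roughly twice as high or somewhat less, with both above wild type. In the usual competitive ELISA, this means that B gives the lowest absorbance. Provided the extracts are resuspended in equal volumes and read within the standard curve, the method should correctly select B for follow-up, although the values should be treated as relative immunoreactive progesterone rather than exact leaf contents.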